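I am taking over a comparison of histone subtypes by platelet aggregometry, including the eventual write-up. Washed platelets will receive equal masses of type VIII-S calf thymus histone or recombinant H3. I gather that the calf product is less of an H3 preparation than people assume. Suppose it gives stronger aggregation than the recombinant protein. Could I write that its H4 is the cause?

No, that comparison would support H4 only as a candidate. I can write without qualification that tryptic LC-MS/MS identifies VIII-S as mainly H4 and H2 variants, with H3 a lesser component. Equal masses of the two reagents are therefore unequal doses of H3, and the fraction's activity cannot simply be called H3 activity. But the extra aggregation could come from H4, from the H2 variants or from several histones together.

To go further, I first need the makeup of our lot. That means 15% SDS-PAGE against measured amounts of purified core histones, a quantitative H3 blot for unresolved bands, and LC-MS/MS for confirmation. Then I can test pure H4, H2A, H2B and H3 at the doses the mixture actually delivers, each being its measured mass fraction times the total mg/L.

With only the two planned arms, I will give doses by mass and, if the supposed result appears, write: "Mixed core histones caused more aggregation than an equal mass of recombinant H3, possibly through histones other than H3."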